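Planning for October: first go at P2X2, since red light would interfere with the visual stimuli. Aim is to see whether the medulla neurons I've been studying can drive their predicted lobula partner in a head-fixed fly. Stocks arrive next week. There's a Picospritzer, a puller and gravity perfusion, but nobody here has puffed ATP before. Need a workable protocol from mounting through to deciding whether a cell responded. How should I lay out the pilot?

First establish that ATP activates the medulla neurons, then test the partner.

1. Cross for three groups: P2X2 and GCaMP together in the medulla neurons, P2X2 there with GCaMP independently driven in the partner, and controls lacking the P2X2 driver.
2. Mount with the eyes dry, open the cuticle behind the optic lobe and gently breach the sheath, which blocks ATP. Perfuse oxygenated saline at about 2 mL/min.
3. Dilute frozen, pH-adjusted ATP stock to 1 mM in saline that day. Include a red dye to reveal spread, clogs and leaks.
4. Place a 2 to 5 µm tip about 20 µm from the medulla arbors. Start at 5 psi for 100 ms, waiting one to two minutes between puffs.
5. Find the smallest dose that reliably activates the medulla cells. If nothing happens, check access, then try 500 ms or up to 5 mM.
6. Image the partner's dendrites at 5 to 10 Hz for five puffs in each of about six flies. Include saline puffs, and confirm health with a visual stimulus.
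7. Decide your criterion beforehand, such as a two-second post-puff mean exceeding three baseline standard deviations on most trials. Compare with controls using flies as replicates.

A response shows functional drive, though it could be indirect. If the input might be inhibitory, puff during visual stimulation and look for suppression.

If a predicted excitatory input gives nothing, inhibition may be masking it. Repeat after 15 minutes in 150 to 300 µM picrotoxin plus 50 µM CGP54626, as starting doses. These blockers raise spontaneous activity, so treat controls identically and count only puff-locked responses. Report both conditions, and treat continued silence as inconclusive.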